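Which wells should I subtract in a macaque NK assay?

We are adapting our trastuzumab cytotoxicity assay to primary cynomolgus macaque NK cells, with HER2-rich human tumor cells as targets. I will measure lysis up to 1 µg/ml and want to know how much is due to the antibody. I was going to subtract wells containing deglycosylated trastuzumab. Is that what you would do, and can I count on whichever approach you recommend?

Subtract each animal's lysis in wells containing effectors and targets without antibody. With primary human CD56+ cells and BT474 targets, a deglycosylated trastuzumab preparation can trigger killing at high doses, so subtracting it understates the parent's effect. For macaque cells, this is a possibility to check.

Run both antibodies through your full range with cells from about three animals. Include antibody-treated targets without NK cells. If the deglycosylated material gives effector-dependent lysis above baseline beyond replicate scatter, report it as active.

Is this sure to work? The new baseline does avoid subtracting antibody-driven killing, since those wells contain no antibody. There is no guarantee that you will end up with a silent control reagent, though. A cleaner lot might help if residual glycosylated antibody is responsible, but might not if many weak Fc-receptor contacts are. The titration cannot separate those possibilities, and substitutes such as F(ab')2 need validation too.

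Keep your lot wherever it matches baseline in every animal while the parent kills, and validate another control for any doses where it is active.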